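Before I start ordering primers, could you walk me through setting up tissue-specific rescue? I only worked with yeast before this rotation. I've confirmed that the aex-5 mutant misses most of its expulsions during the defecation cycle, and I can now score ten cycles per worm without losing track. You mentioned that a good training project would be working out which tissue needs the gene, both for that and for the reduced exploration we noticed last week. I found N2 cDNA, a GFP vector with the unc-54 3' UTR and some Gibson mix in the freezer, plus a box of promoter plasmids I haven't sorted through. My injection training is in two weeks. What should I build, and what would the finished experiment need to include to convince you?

Build aex-5 cDNA under four promoters: its own (try about 2 kb upstream), ges-1 for intestine, rab-3 for neurons and myo-3 for muscle. I'd expect intestinal rescue of expulsion, since AEX-5 is a convertase involved in peptide signalling from the gut. Exploration could map elsewhere or simply follow from constipation.

Sort and sequence the promoter plasmids first. Then amplify the full coding sequence, including the signal peptide and stop codon, with 20 to 30 base Gibson overlaps. Assemble promoter, cDNA, SL2 trans-splicing sequence, GFP and unc-54 UTR, in that order, and sequence the result. You may need to borrow the SL2 piece, which lets GFP report expression without tagging the enzyme.

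Inject mutants at 10 to 20 ng/µl, with myo-2::mCherry at 2 ng/µl and filler DNA to 100 ng/µl. If they're hard to inject, use N2 and cross the arrays in. Pick fluorescent F1s singly and keep those that transmit. Like unselected yeast plasmids, arrays get lost, providing sibling controls. Use these as your negatives rather than the muscle or neuronal lines, because AEX-5 is secreted and might rescue from a tissue that doesn't normally supply it. Its rescue can also be restricted to particular cells, so check each phenotype separately.

I'd be convinced by three independent lines per construct, GFP in the right tissue, and comparisons with negative siblings, the mutant and N2. Score ten cycles in about ten young adults per group, and exploration in about twenty, blind and across three days. If the native construct fails, try a genomic fragment. Rescue shows sufficiency, so finish with tissue-specific RNAi to test need, especially if several tissues rescue.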